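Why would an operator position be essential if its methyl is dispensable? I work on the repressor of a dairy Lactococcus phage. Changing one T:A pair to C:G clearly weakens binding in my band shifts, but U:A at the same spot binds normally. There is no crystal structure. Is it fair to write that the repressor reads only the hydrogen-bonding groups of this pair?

No, because both observations also fit a repressor that recognizes the methyl. With uracil, it might settle into another arrangement that binds about equally well.

Your weak C:G variant offers the most useful test, which is to give it the methyl back. Prepare T:A, U:A, C:G and 5-methyl-C:G duplexes around 60 base pairs long, altering just one half-site, and titrate them in replicate. The gain from methylation is RT ln[Kd(C)/Kd(5-methyl-C)], where RT is 0.59 kcal/mol at 25 °C.

Next, run DNase I footprints on the end-labeled T, U and methyl-C duplexes, with no repressor and with enough to saturate. Check the naked DNA first. Any further difference in the bound uracil lane, such as a new hypersensitive band, means that its Kd belongs to a different complex. Identical band shifts cannot rule that out.

If methyl-C restores binding and footprints normally, you have support for methyl recognition, although it could act through DNA shape, especially near the operator's center. Nobody knows how commonly uracil misleads, and compensation remains an inference, so call the contact unresolved until you have looked.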